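When can a cell's badge be trusted? Biologists converting rat fat stromal cells into the makers of nerve insulation often look for a marker called O4. Yet a single reprogramming factor switches it on without completing the conversion, flattering inadequate recipes.

In mouse placenta, a genetic tag for blood vessel lining also appears in tissue surrounding maternal blood, probably because that tissue uses the same gene. Maternal spaces can then pass for fetal vessels. In both cases, a new setting reveals other wearers of the badge.

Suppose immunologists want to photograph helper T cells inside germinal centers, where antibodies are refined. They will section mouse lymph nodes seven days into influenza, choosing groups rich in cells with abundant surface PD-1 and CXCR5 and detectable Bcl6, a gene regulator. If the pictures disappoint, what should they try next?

Their three markers are another badge, and early helpers can wear it too. Germinal centers only begin after day 7, so the count promises residents of structures not yet built, and the microscopy may be unfairly blamed.

Here the amount of one marker helps. Early cells can carry just as much Bcl6 as helpers with middling PD-1 and CXCR5, whereas mature residents carry far more. Laboratories' results conflict, so the team should check by comparing days 7 and 14. They should count germinal center B cells, stain for the centers (GL7-positive, IgD-negative patches), and measure Bcl6 brightness. They should claim germinal center helpers only when centers exist and Bcl6 clearly surpasses that of the middling group.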